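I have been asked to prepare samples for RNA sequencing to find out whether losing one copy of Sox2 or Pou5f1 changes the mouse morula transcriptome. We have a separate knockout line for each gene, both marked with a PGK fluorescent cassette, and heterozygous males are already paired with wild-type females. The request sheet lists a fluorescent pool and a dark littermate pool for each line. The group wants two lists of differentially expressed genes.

Those lists depend on dark meaning wild type. I cannot assume that from PGK, since its visibility can track the host gene's strong zygotic transcription. I need a separate prediction for each line. Pou5f1 rises around eight cells, so morula sorting should work. Sox2 rises strongly in blastocysts, so about half my dark morulae could be carriers. For that line, I will collect embryos singly and genotype them before comparing expression. The timing rule rests on only two loci, so I will also genotype some sorted Pou5f1 embryos.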